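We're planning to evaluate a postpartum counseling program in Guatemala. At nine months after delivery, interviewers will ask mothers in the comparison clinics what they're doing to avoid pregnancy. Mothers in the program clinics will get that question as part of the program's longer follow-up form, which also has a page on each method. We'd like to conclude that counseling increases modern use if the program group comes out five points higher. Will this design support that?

No, because your groups get different interviews. Among women at selected sites in DRC, Ghana, Kenya and Nigeria, describing and asking about each method after an open question usually adds a few percentage points of reported modern use, and can about double implant and injectable reports. That is close to the difference you hope to credit to counseling. Results differ between labs, and the effect may not carry over to Guatemalan mothers, so check for it in a pilot.

Give both groups the open question, followed by identical descriptions and questions for every method not volunteered, even after a denial. Store the answers separately. Count lactational amenorrhea as modern, and show tables by both most effective method and any use, since the rule affects how modern and traditional gains compare.

The added reports could reflect overlooked use or overreporting. With consent, compare how often clinic records confirm prompt-only and spontaneous implant and injectable reports in each group.

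Standardize the interview before enrolling anyone, then compare spontaneous with spontaneous and prompted with prompted.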